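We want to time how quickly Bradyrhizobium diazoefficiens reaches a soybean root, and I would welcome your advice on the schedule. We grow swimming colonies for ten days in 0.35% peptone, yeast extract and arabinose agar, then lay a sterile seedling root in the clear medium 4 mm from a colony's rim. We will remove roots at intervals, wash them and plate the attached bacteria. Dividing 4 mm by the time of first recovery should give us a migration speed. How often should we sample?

First find out whether bacteria already occupy the root's position. Clear agar 4 mm from such a colony can contain about 10⁷ CFU/ml, so your experiment could record immediate contact as rapid migration. Assuming an exponential drop from a just-visible rim can underestimate that background 100-fold. Placing roots between colonies would be worse, since those gaps can hold about 10⁸.

On a sister plate, sample several measured distances, working inward, and extend the transect until counts reach the detection limit. Include an uninoculated plate as the blank. Mix each 100 µl sample with 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, adding 10⁻¹ for distant points. Count at about five days and use CFU/ml = colonies ÷ (0.02 × total dilution).

My figures are approximate, come from one strain and do not establish a safe distance. Place roots beyond the population you actually measure, using younger colonies if necessary and profiling those afresh. Include a root removed immediately after placement, then set your intervals with a pilot.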